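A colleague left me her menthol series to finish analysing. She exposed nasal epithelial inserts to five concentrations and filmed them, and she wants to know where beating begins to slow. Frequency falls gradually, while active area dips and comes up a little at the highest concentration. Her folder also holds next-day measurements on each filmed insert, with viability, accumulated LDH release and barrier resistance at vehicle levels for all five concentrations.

That little upturn in area catches my eye. When a dose series reaches lethal levels, area can recover on screen although the epithelium is mostly gone, and the accompanying frequency is equally untrustworthy because it is extracted from the same movement. An area threshold offers no protection then, and survival has to decide what enters the fits.

That explanation needs dead tissue, though, and her follow-up measurements show that the cultures were healthy a day after filming. Three assays that owe nothing to the camera agree, including at the top concentration. I have no reason to discard that group or request more experiments.

So I will proceed in the normal way. All the area values stay in, upturn included, with their replicate scatter displayed. For frequency I will use our routine noise threshold, confirm beating by eye and calculate one mean per insert. Then I will compare each concentration with vehicle, allowing for multiple comparisons, and send her the curve along with the lowest concentration that slows the cilia.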